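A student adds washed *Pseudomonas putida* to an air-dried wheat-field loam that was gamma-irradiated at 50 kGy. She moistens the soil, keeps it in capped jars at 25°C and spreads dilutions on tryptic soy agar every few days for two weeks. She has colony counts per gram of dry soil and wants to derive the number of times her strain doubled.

Each colony comes from the inoculant, I, or another organism, S, so the total is N = I + S. Using log2(N/N0), with N0 the day-zero inoculant count, assumes S is zero. Yet dry soil can retain viable *Deinococcus* after 50 kGy, and rewetting feeds survivors. Ten cells doubling twice daily would exceed a million within nine days.

Writing I = fN gives net doublings = log2(fN/N0). Measure f by strain-specific PCR on representative colonies, and check S by plating identically incubated, uninoculated jars throughout. Without either check, N is only an upper bound on I.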